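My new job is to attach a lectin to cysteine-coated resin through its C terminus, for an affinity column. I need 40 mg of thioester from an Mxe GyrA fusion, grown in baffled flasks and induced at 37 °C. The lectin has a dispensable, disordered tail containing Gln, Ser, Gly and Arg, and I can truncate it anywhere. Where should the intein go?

I'm installing a breaking point that is live from the moment it is made. Anything that makes such a point easier for me to break may also help water break it first. What I should maximize is the amount that both survives and then reacts.

If I simply followed the cleavage tables, I'd stop at Gln or Arg. During a warm induction, either could shed 40–50% of the lectin as a dead-end acid. The remaining fusion might cleave beautifully, and I'd still have only enough for half a column.

So I'll truncate at the native Gly. I couldn't deduce this from the tradeoff alone, but with this intein Gly can stay about 90% intact or better and, against its reputation, release tens of milligrams per liter. Not every lab finds this, so I'll clone a second site too.

The test will be a six-hour expression at both 25 °C and my planned 37 °C, with mass-corrected fusion and free intein bands compared on a thiol-free gel. I'll load chitin without thiols and leave it at room temperature for at least 12 hours in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. Before scaling up, I want to see little fusion left on the beads and a product 124 Da heavier than the acid.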